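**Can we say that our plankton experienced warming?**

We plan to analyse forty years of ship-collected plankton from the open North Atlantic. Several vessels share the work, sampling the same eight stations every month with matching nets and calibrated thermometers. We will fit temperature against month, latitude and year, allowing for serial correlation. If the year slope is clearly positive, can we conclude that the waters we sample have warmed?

**Best answer**

Yes, for a reason worth spelling out. Decades of shipborne sampling raise the question of whether early and late measurements cover the same places. When coverage migrates over a gradient, distance masquerades as time. Plankton recorders on commercial routes show cooling in the North Atlantic Drift and no warming in the sub-Arctic, although both provinces warm. That survives latitude and month adjustment, and probably comes from shifting routes.

It requires the sampled positions to change, however, and your eight stations contribute equally throughout. A station that is unusually cold lowers every year's average alike and cannot tilt the slope. Swapping vessels doesn't move it.

Fit your model as intended, report the year slope and its interval as warming at those stations, and carry it into your plankton analysis.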